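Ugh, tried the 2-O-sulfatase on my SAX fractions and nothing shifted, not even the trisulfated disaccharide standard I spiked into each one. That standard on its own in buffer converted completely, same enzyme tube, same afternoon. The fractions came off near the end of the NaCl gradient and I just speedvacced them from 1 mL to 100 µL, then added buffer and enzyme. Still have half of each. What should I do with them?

Desalt them. Concentrating late SAX fractions tenfold leaves the NaCl at or near saturation, which explains why even your spike didn't convert.

Use Sephadex G-10 in water, following A232 and conductivity so you stop pooling before the salt. Avoid ordinary spin filters and dialysis tubing, which lose small oligosaccharides. Keep the pool neutral, freeze-dry it and redissolve it in the buffer that worked.

Practice on the halves you've already treated, since they should be intact and contain the spike. Add fresh enzyme, and move on to the reserves once the standard converts. If it doesn't, desalt again, especially if your eluent contained phosphate, which inhibits sulfatases. With signal to spare, you can instead dilute an aliquot 50 to 100 times in reaction buffer.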